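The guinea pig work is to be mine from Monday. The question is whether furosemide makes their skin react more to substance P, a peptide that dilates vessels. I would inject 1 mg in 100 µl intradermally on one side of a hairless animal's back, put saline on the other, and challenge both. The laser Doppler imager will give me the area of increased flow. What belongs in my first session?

I need scans with no substance P. In healthy human forearm skin, that dose raises flow over roughly twice the area saline does, with nothing swollen or itchy, though labs don't all agree. Should guinea pigs do likewise, I'd mistake furosemide's own patch for a stronger peptide response. I'll image drug and saline sites before injection and for ten minutes afterwards, subtracting areas within each animal. Matching responses mean my design stands. If they differ, I'll first try both injections with and without peptide, to see whether the challenge widens the gap.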